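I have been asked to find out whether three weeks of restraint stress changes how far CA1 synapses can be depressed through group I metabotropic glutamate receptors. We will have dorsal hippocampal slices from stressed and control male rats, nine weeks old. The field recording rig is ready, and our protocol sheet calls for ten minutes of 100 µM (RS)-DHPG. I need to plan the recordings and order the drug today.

"How far" means I need a ceiling, and our usual concentration will take me only about halfway there. The EC50 for dorsal long-term depression (LTD) is near 120 µM, so a stress effect at 100 µM could reflect either sensitivity or capacity.

I'll give separate slices vehicle, 10, 30, 100, 300, 1,000 or 3,000 µM. If tissue limits me to one concentration, it will be 1 mM. That takes 3.7 mg per 20 ml, freshly dissolved in saline with the pH checked.

Before treatment and 40 minutes into washout, I'll plot field EPSP slope against fibre volley amplitude. Percentage LTD is 100 × (1 − gradient after / gradient before). Then I'll fit Hill curves with free slopes and compare maxima and EC50 values separately, using extra sum-of-squares F tests.

The evidence for this range is thin, and stress might shift it, so I'll claim a maximum only if 1 and 3 mM agree and the plateau is well constrained. I also need stable volleys and block by combined mGlu1 and mGlu5 antagonists, since millimolar selectivity is uncertain.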